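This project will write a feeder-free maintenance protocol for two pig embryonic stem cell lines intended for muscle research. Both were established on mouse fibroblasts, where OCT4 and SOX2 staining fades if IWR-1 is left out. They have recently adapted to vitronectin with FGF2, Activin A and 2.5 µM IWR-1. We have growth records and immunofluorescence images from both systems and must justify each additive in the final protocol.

The feeder records cannot justify IWR-1 on vitronectin, because the signal it opposes may have left with the fibroblasts. Primed bovine cells need it on feeders but can keep both markers without it for at least four passages on vitronectin with FGF2 and Activin A. That finding is inconsistent across labs and cannot be assumed for pigs, so we will check directly.

Each line will receive IWR-1 or vehicle, with or without the WNT agonist CHIR99021. We will start at the bovine dose of 3 µM and confirm that pig cells tolerate it. Feeder cultures will undergo withdrawal concurrently. At passage five, we will compare growth and marker-positive fractions.

- Loss with vehicle alone will justify retaining IWR-1 and prompt checks for remaining feeders and self-produced WNT.
- Retention with vehicle, plus agonist-induced loss that IWR-1 prevents, will indicate responsive cells with little basal WNT.
- Retention in every arm will leave WNT sensitivity unresolved, and we will verify the agonist's activity and dose.

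Any omission will remain provisional until long-term culture, karyotype and differentiation are validated without the inhibitor.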